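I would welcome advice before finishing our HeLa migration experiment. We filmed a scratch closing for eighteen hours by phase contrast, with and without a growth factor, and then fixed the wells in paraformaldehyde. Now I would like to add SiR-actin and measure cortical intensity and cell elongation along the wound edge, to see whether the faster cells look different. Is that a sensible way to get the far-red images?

Yes, go ahead. The worry with SiR-actin arises when cells are alive during staining, because it stabilises their filaments and can provoke blebs and aggregates, particularly alongside verapamil. That is when the weaker-binding SiR-XActin earns its place. Your filming and fixation both came before the dye, so it cannot have influenced either movement or shape.

Apply 500 nM SiR-actin to all wells for the same time, and wash off the excess. No verapamil is needed. Hold the exposure constant, subtract background, and compare intensity and elongation across replicate wells.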